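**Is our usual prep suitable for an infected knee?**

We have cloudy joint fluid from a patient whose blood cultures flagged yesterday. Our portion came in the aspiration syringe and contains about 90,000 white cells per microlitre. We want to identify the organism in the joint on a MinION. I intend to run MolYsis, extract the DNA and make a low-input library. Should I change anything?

**Best answer:** Your fluid came straight from the syringe, so no culture step has enriched its bacteria. With that many white cells, human DNA will overwhelmingly dominate, and depletion is appropriate.

The advice differs for broth from a positive bottle, where most DNA is generally microbial. There, removing host cells adds only around 60% more useful data and may leave contaminants that ruin a flow cell, so you would extract it untreated.

For this aspirate, go ahead with MolYsis, include a blank, check purity as usual and filter the remaining human reads afterwards.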